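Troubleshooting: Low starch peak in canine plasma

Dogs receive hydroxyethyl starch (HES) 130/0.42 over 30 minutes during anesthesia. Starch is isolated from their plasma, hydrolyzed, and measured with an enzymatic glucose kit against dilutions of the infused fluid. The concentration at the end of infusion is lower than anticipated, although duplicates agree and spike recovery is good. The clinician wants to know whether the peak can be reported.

Likely cause: The kit detects only unsubstituted glucose. Lightly substituted starch is probably cleaved and cleared first, even while the drip runs, so the peak sample can no longer be assumed to match the standards.

Remedy: Assay the same hydrolysates, including standards, with o-toluidine, which also detects hydroxyethylated glucose. Report those concentrations for the peak and all later draws. Calculate the degree of substitution as 1 − U/T, with U the enzymatic glucose and T the total glucose. Compare the bag with the first sample before examining later changes.

What to expect: With this product and schedule, most of the rise in substitution precedes the first post-infusion draw. Allow for o-toluidine results about 15–30% higher from then through four hours. That range rests on limited pig evidence, so measure the gap in your dogs instead of applying a factor.

Check: Add infusate to ice-cold blank plasma and process it immediately. Agreement between assays there, with disagreement after infusion, supports altered polymer. Never align the assays on the peak sample, because that would conceal most of the error.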